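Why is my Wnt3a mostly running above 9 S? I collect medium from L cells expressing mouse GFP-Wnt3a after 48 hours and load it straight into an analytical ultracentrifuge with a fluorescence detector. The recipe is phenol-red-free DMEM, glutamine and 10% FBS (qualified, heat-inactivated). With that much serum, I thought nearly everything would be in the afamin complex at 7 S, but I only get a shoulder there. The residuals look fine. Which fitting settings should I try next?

Look at your FBS label before touching the fit. "Heat-inactivated" normally means that the supplier warmed it to 56 °C, and such serum is worse at forming the Wnt3a–afamin complex. Plenty of serum therefore need not mean plenty of working carrier, and refitting cannot recover a complex that is missing from the sample.

Buy an untreated bottle and split it three ways. Leave one part alone, heat the second, and heat the third before adding purified afamin. Condition fresh medium with each, load it directly as you do now, and express the 7 S and faster regions as percentages of total c(s) area. The first and third should have a stronger 7 S peak. How much stronger depends on the lot and heating time.

You should also lower your target. Intact serum puts only around a third of the fluorescence at 7 S, with roughly half in the probable trimer (9.6 S) and larger species. Those appear to be functional and can be broken up by Wnt-binding proteins, so do a reporter assay before discarding any medium.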